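Can identical treatment be unfair?

Mass spectrometers identify peptides by smashing them into fragments. Peptides with more charges than basic residues can do best at roughly half the standard collision energy, probably because a loose proton eases breakage. At the standard energy, they look needlessly faint.

Gene-finding programs learn from known genes plus neighbouring DNA. Including the customary long stretch can make one program much worse at locating exons while barely affecting another, for unknown reasons. In both cases, a default costs some candidates more than others.

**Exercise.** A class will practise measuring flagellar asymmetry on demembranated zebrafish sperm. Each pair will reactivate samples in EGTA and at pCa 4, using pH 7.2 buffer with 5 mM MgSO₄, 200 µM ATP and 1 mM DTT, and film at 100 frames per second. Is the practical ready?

**Solution.** Two treatments share one recipe, so either could fail merely by being further from its optimum. ATP corresponds to collision energy or DNA length, and the calcium sample to the disadvantaged peptide or program. Students could find nothing to trace, and conclude that calcium alone stops flagella.

The practical isn't ready. The direction is an unexplained fact about zebrafish: extra ATP quickens beating but reactivates fewer sperm, and 150–200 µM can stop them all at pCa 4. Beforehand, test 50, 100, 150 and 200 µM in both solutions, with 50 µM ADP to make frequencies more uniform. Give everyone the concentration that yields the most steady beaters in calcium.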